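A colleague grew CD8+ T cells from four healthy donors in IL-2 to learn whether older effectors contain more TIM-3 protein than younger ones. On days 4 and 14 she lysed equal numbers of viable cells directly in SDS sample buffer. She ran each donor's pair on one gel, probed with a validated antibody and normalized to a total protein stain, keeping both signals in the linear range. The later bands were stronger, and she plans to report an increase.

Lysing whole cells in SDS releases TIM-3 from internal compartments as well as the plasma membrane. That matters because late effectors can hold much of this protein inside, where an antibody applied to intact cells cannot reach it. Had she relied on surface staining, she might have seen a decline even as the amount per cell grew. Her blot already includes both pools, and her question concerns their sum. She should divide each donor's normalized day 14 signal by the day 4 signal and report the increase as planned.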